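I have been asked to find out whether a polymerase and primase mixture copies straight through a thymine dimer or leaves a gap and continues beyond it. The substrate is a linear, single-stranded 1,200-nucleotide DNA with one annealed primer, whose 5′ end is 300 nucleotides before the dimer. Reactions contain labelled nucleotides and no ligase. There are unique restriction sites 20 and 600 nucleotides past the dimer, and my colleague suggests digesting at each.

My first thought is whether I can trust a site so close to the damage. At a replication fork, I would hesitate. Both parental strands get copied there, and lagging-strand daughters can resist a cut 20 nucleotides beyond the lesion. They are also duplex farther along, so they pass the distant test. That is when I would spread sites out to roughly 85 nucleotides and inspect the survivors for Okazaki fragments.

Here, though, the substrate is single-stranded. There is no opposite parental strand to copy, so no lagging-strand daughter can form. Extra sites would only cost me short gaps. I will use the two we have.

1. I will run the complete reaction alongside versions without primase, without the annealed primer, and with undamaged template.

2. I will purify the DNA without denaturing it and divide it into uncut, near-cut and distant-cut samples. Fully copied undamaged DNA will show whether digestion is complete, and bare template will confirm that both enzymes spare single strands.

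3. I will compare the samples on a native gel. Molecules copied straight through should be cut at both sites. Molecules that simply stalled should be cut at neither. Those with a gap over the near site and synthesis beyond it should be cut only at the distant one.

4. I will recover the near-resistant material, digest it at the distant site, and check that both properties belong to the same molecules.

5. I will size the uncut products on a denaturing gel. Continuous copying gives about 1,200 nucleotides, whereas skipping gives a 300-nucleotide strand and downstream strands shorter than 900.

6. I will use the primer-free reaction to judge how much priming occurs on exposed template regardless of stalling.

Primase-dependent molecules that resist the near enzyme and yield to the distant one can then be read as gapped. Gaps too short to cover the near site will be missed by digestion, so I will report a minimum.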